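Chemists use hydrogen and palladium to turn nitro groups into amines. With one morphine-like compound in hydrochloric acid, the procedure can also attach a chlorine atom, by an unknown mechanism. Anyone expecting only over-reduction would be hunting the wrong byproduct. A preparation can perform chemistry quite unrelated to its purpose, and part of the material then goes by another mass.

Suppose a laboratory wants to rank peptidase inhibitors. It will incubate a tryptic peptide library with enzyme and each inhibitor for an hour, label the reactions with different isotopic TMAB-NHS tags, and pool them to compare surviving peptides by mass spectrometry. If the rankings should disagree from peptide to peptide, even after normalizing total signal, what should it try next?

Between the enzyme and the measurement lies a reaction run separately on each sample. Wherever such a step alters unintended groups, molecules bearing them go missing from their expected peaks. Here labeling stands where hydrogenation stood, and a tag that consumes extra peptide would make its inhibitor look feeble. Normalization cannot restore a loss confined to certain peptides.

Unlike the chlorination, this has an identified explanation: TMAB-NHS impurities can iodinate tyrosine and histidine and cyanylate cysteine. The laboratory should search its spectra again, allowing +125.897 and +251.793 Da for iodination and +24.995 Da for cyanylation. It should then rebuild the ranking without any peptide containing those residues, even in unmodified form, since that is the form depleted. Finally, it should repeat with the tags reassigned. Real protection should follow the inhibitor, and artifacts the tag.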